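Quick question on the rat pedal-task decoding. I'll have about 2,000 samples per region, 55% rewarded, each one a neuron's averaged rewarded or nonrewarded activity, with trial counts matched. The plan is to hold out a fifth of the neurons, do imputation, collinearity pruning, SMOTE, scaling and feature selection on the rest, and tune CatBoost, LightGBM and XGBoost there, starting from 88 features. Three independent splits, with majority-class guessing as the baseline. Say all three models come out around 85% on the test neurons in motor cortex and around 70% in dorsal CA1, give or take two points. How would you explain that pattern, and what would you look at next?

With 88 features and boosted trees, my first thought is whether the models could be fitting chance correlations. They could in training, but those patterns won't carry over to unseen neurons, and you are keeping all preprocessing, selection and tuning inside the training set. If activity were unrelated to outcome, test accuracy would sit around 50–55%. With roughly 400 test samples, sampling error is about two points, so even CA1 is some 15 points above baseline, and it repeats across splits. Chance fitting can't account for that, or for the similar gap between regions.

Matched trial counts also mean that the models can't simply recognize one class by its smoother averages. Agreement among three closely related algorithms mainly tells you that the choice of booster matters little.

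So both regions carry outcome-related activity that generalizes across neurons, and it is more readily decoded from single-neuron averages in motor cortex. The likely explanation is that motor cortex responses are larger or more consistent from cell to cell, plausibly because pressing, licking and reward collection differ with outcome, while CA1 responses are more varied and tied to place and context.

Next, I would find which features drive each region's predictions, using permutation importance on the test neurons, and then decode separately before the press, at outcome and during consumption. Comparing those windows with the rats' movements will show when the motor cortex advantage appears and what it tracks.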